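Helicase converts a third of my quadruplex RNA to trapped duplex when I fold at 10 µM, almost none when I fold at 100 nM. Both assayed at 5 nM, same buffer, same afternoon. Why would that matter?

You're most likely making different structures, and your duplex may come entirely from a multistranded one. Folding at 10 µM favours quadruplexes built from two or four strands, or stacked multimers, while 100 nM favours intramolecular folding. Multistranded forms often dissociate so slowly that they survive dilution to 5 nM.

I'd consider three explanations, in this order:

1. The helicase prefers the multimer, perhaps because it offers several tails for loading, while a very stable monomer (say, three tetrads with single-nucleotide loops) stays folded. The monomer may also be unwound but refold before the trap catches it, so little product needn't mean little activity.
2. Your RNA needs partners to form a quadruplex and barely folds at 100 nM. This fits best if it has fewer than four G-tracts. Unfolded RNA should anneal to the trap without enzyme, so this only applies if you subtracted that background or the RNA forms a competing hairpin.
3. RNA is sticking to the tube during dilute folding. This matters if those lanes are fainter overall, and low-binding tubes with 0.01% Tween 20 should help.

The quickest test is to run both preparations at 5 nM, without enzyme or trap, on a native gel with 10 to 20 mM KCl in the gel and buffer. Include a same-length control that can't form a quadruplex. A slower band unique to the 10 µM fold supports multimers, particularly if it holds at least a third of the signal. To confirm, fold 100 nM labelled RNA with 10 µM unlabelled RNA and look for the same shift.

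Both forms give the same duplex, so follow every band over time as a fraction of the whole lane, with and without helicase. Intramolecular unfolding is 1 − m(t)/m(0), where m is the monomer fraction, usually the fastest band. If m stays flat across replicates, report no detectable intramolecular unfolding, however much duplex forms.

If you want the intramolecular quadruplex, keep folding dilute, heating to 95 °C for 2 minutes without magnesium and snap cooling. Then titrate trap from about 50 to 500 nM, with a no-enzyme control at each level. If the monomer band still doesn't fall, reduce the KCl or try a less stable, two-tetrad quadruplex, and check that there's a single-stranded tail of about 15 nucleotides on the side your helicase loads from. If you just need a working substrate, fold at 10 µM and gel-purify the reactive species, establishing its strand number before reporting it.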